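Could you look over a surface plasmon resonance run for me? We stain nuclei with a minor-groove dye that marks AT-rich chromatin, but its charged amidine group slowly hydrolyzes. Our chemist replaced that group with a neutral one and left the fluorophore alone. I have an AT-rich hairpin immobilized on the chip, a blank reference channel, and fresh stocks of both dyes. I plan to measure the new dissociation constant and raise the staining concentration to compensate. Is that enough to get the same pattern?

Add GC-containing hairpins first, because extra dye could simply stain different chromatin. The amidine may both favor the AT-rich groove and keep the dye away from guanine amino groups. Once both effects are gone, the remaining scaffold could actually prefer GC sites. Your present chip would report that only as weak binding.

Make matched hairpins with one binding site each, placing one or two GC pairs at its center, edges or flanks. Titrate both dyes over every hairpin at identical pH, salt and temperature. For one-to-one binding, fit the reference-subtracted plateau response to R = Rmax × C/(Kd + C), where C is the dye concentration. Include concentrations below the Kd of each dye's tightest site, since saturation hides preferences.

Then order the hairpins by Kd for each dye. Proceed to a side-by-side staining check only if the orders agree and the new dye still avoids what the old one avoids.

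The case for such flips is slim and comes from covalent crosslinking, so let these titrations decide whether your dye has one.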